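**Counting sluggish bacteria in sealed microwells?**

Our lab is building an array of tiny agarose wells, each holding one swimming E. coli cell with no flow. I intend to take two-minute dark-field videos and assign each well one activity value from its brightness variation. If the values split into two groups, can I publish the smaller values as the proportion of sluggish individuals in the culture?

**Accepted answer**

Look at the wells over time before making that claim. One value per video tells you how much a cell moved during those two minutes, which may not be how it usually moves. In SU8 hydrodynamic traps under flow, E. coli shifts between strong and weak motion, and able swimmers end up in the low group when filmed during a lull. Your wells and optics differ, so treat this as something to test.

For each occupied well, take the standard deviation of mean brightness in a rolling 5-second window and divide it by that of an empty well. Film dead cells too, to find your own baseline. Now plot the curves from your low group, and film some of those wells for much longer.

Many excursions to the active level would mean that the group overstates the sluggish individuals. Curves that remain low throughout would support keeping your simple values and comparing those cells with motor-stopped controls.

Publish how much time cells spend sluggish and how many remain so as separate numbers, with the video length.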